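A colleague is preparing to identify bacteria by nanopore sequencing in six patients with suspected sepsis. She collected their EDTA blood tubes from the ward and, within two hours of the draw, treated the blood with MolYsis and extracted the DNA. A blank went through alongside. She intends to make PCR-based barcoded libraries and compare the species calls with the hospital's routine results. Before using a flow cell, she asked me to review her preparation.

Reads from a blood sample roughly reflect whose DNA was in it at extraction. Freshly drawn blood holds millions of white cells per millilitre and often only a few bacteria, so nearly all of its DNA is human.

Host depletion becomes a poor bargain when blood has been incubated until a culture bottle flags. Growth has then made the DNA mostly microbial, and depletion offers only about 1.6-fold more data while risking impure extracts that damage pores. Her samples, however, went from EDTA tubes to extraction within two hours, with no enrichment. The ceiling on the gain is 1/(1−h), where h is the host fraction of bases. Even at h = 0.99 that is a hundredfold, and fresh blood is usually higher still. She was right to deplete, and should continue as planned.

1. Quantify the extracts by fluorometry. Very low yields are expected and justify her PCR-based library.
2. Check for inhibition by amplifying a control template in an aliquot, since absorbance ratios are unreliable in such dilute DNA. Bead-clean any inhibited extract.
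3. Prepare the libraries according to the kit instructions, giving the blank its own barcode.
4. Load the pool and watch pore activity during the first hour.
5. Filter out the remaining human reads and classify the rest.
6. Compare every candidate species with the blank, because reagent DNA can dominate samples with so few organisms.
7. Check the calls against routine culture, and rely on phenotypic testing for susceptibility.

Her report should say that a negative sequencing result cannot exclude infection, as a small volume of blood may contain too few bacteria to detect. I have no changes to request in her preparation.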